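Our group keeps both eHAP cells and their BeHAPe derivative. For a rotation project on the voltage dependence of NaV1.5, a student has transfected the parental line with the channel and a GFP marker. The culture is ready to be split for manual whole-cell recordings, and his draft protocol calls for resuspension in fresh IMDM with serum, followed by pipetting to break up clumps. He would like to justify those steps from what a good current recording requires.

The transfected cells are the parental eHAP line, which settles the choice. A clean current recording requires a gigaohm seal on an isolated cell, so dispersal must leave the membrane smooth. In the BeHAPe derivative, fresh medium and shear produce blebs that hinder sealing, which is why it needs conditioned medium and a 10 µm mesh. Parental cells do not show that blebbing, so ordinary dispersal satisfies the requirement. He should resuspend in fresh medium, pipette until the cells separate, plate sparsely and patch single green cells as drafted.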